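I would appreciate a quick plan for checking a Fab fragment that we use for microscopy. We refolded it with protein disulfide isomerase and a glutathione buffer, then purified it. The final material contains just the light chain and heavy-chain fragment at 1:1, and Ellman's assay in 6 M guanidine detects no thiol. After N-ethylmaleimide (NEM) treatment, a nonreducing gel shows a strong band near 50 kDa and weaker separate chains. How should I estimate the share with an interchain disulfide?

Standard densitometry will answer this. NEM blocking can fail when a buried free cysteine sits next to the bond and attacks it during unfolding, as apparently happens in complexes containing the isomerase itself. Your isomerase has been purified away, and the assay in guanidine, which would expose buried thiols, found none. There is no appreciable free thiol to cause that loss.

1. Keep your routine block, using 20 mM NEM for 10 minutes at room temperature.
2. Split the sample between nonreducing SDS buffer and buffer with excess reductant, and heat both as you normally do for antibodies.
3. Load equal amounts on a gel that resolves the two chains, with dilutions to confirm a linear signal.
4. Measure the free light chain, which may run a little faster when unreduced. The linked share is 1 − (nonreduced intensity ÷ reduced intensity).

Quote that value directly, without making cysteine mutants. The separate chains most likely lacked the interchain bond already, perhaps because glutathione capped their cysteines during refolding.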